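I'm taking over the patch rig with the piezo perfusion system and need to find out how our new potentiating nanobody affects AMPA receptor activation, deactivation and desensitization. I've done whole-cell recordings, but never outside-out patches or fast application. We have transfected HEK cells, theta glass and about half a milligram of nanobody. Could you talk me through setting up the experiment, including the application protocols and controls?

I would record paired responses before and after nanobody in each outside-out patch, but get solution exchange working first. Pull theta glass to a 200 to 300 µm tip, run about 0.2 mL/min per barrel, and jump an open pipette between normal and diluted external solution. Aim for 10 to 90% exchange within 300 µs, smoothing the piezo command to prevent ringing.

Use your usual HEPES external, a CsCl internal and polished 3 to 5 MΩ pipettes. Go whole-cell, then withdraw slowly until the capacitance transients collapse. Position the patch in the control stream near the interface, about 100 µm from the glass. Hold at −60 mV, filter at 10 kHz and sample at 50 kHz or more. Unedited GluA2 flip is good for practice.

Apply 10 mM glutamate for 1 ms to measure deactivation and for 100 to 500 ms to measure desensitization and steady-state current. Expect time constants around 1 ms and 5 to 10 ms, respectively, for GluA2 flip. Average 20 to 30 sweeps, 2 seconds apart. Measure recovery with paired 100 ms pulses separated by 5 to 1000 ms. For activation, compare peak amplitude and rise time, adding a glutamate concentration series because saturation can hide potentiation.

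Record a baseline, equilibrate with nanobody in both barrels for two minutes or until stable, then wash out. Start at ten times the Kd, or 300 nM if unknown. Your stock is about 33 nmol, enough for 110 mL at that concentration, so use small reservoirs and short tubing. Include 0.1 mg/mL BSA throughout to limit adsorption.

Run buffer-only switches to measure rundown, an irrelevant nanobody, and nanobody without glutamate. Use 100 µM cyclothiazide as a positive control last, since it sticks to tubing. Aim for eight patches across three transfections, checking open-tip exchange after each. If rundown defeats paired recordings, compare preincubated and untreated patches for kinetics. If currents are too small, use lifted cells, accepting that exchange will be too slow for deactivation.

If nanobody lowers the peak or slows the rise beyond your controls, it may be desensitizing receptors or possibly closing empty clefts before glutamate can enter. Check whether order matters by adding it during a long glutamate application and comparing the steady-state current with that after nanobody first.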